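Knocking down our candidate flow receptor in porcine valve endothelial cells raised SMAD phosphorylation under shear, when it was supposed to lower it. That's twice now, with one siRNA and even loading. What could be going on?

With one siRNA, an off-target effect is the first suspect, although the receptor could really restrain SMAD signaling. Repeating the same siRNA can't separate those.

1. Test for an off-target effect with two independent siRNAs matched to the pig transcript, at about 5 to 10 nM, against a dose-matched nontargeting control. Confirm depletion for each.
2. Knockdown may have changed the cells' state. Valve endothelium readily turns mesenchymal, and sparse monolayers signal differently, so match confluence and check VE-cadherin and alpha-SMA. Blot total SMAD too, since even loading won't reveal a change in its abundance.
3. The receptor may be a real brake, or shift signaling between branches. Blot both pSMAD1/5 and pSMAD2/3 to see whether one rises as the other falls.
4. The direction may depend on serum and flow duration. In HUVECs, the co-receptor Endoglin can support acute pSMAD1/5 induction when serum ligands are scarce, yet restrain signaling after prolonged flow in full serum. Your receptor may differ, so compare knockdown with control at 30 minutes in 0.2% serum, and unstarved at 30 minutes and 24 hours in 20%.
5. The peak may have moved, making a delayed response look stronger. Sample at about 15, 45 and 120 minutes.

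I'd first run all three siRNAs and the control, static and sheared. If only the original raises phosphorylation despite similar depletion, drop it. If all raise it in static cells too, the effect is on basal signaling. If all raise it only under shear, you probably have a negative regulator of the flow response under those conditions, worth confirming with an siRNA-resistant rescue or CRISPR.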